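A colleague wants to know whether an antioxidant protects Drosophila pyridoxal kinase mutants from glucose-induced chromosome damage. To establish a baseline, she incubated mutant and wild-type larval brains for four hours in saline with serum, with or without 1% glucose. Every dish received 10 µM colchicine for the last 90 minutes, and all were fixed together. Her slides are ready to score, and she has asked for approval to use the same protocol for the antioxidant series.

The incubation needs one change before the series begins. Although her dishes were handled identically, they are unlikely to have arrested equally. In 1% glucose, roughly four in ten mutant mitotic cells keep their spindles through this colchicine treatment, while her other groups lose theirs. She may therefore get the fewest scorable metaphases where she most needs them.

Tyrosine roughly halves this resistance without detectably changing breakage. Pyridoxal phosphate also improves arrest, but it suppresses breakage and could hide protection by the antioxidant. It belongs only in a separate rescue control.

I recommend the following procedure.

1. Dissolve tyrosine at 0.31 mg/mL (1.7 mM) in warm 0.7% NaCl. Cool it, then add fetal bovine serum to 10%.
2. Use this medium for both genotypes, with and without 1% glucose, and divide each condition into antioxidant and vehicle groups.
3. Incubate brains in 2 mL at 25°C for four hours, with tyrosine present throughout.
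4. Add colchicine to 10 µM in the same dish at 2.5 hours. Begin hypotonic treatment and fixation 90 minutes later.
5. Aim for 800 metaphases from at least eight brains per group. Calculate 100 × aberrations / metaphases for each brain, then compare antioxidant with vehicle. If shattering prevents counting, use the percentage of cells with aberrations for every group.
6. Look for anaphases, and immunostain parallel brains for tubulin to find the fraction of mitotic cells retaining spindles. Some will remain.

The evidence for tyrosine is limited to one allele at 1% glucose, so she should also score glucose-treated mutants without it to confirm that breakage is unchanged. Her existing slides remain usable, since the established benefit is better spindle depolymerization.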